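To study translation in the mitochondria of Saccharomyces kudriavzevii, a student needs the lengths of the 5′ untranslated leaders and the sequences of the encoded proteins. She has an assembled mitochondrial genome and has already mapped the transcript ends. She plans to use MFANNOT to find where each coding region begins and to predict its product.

**What is the usual setting, and why does it fail?** Table 3 is usual, but MFANNOT then accepts upstream AUA codons, which are not established initiators. Affected leaders come out too short and proteins too long.

**How should she locate the genes?** She should run `-g 4`, which avoids those starts without changing the stops, and confirm AUG starts against curated homologs.

**How should she obtain the proteins?** She should join the exons at those coordinates and translate them with table 3, because table 4 misreads CUN and AUA in Saccharomyces.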